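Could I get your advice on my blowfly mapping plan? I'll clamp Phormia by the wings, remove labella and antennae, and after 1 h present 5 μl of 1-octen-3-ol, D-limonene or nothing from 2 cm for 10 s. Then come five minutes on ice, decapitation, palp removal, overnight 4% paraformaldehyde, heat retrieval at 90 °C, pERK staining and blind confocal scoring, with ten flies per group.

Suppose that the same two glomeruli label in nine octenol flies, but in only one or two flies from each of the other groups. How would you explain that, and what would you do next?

With the antennae and labella gone, the maxillary palps are the main remaining olfactory input, so I'd first think of palp neurons responding to octenol and driving ERK phosphorylation in their target glomeruli.

Could the handling produce that pattern? Clamping, cutting nerves, chilling or a whiff of fixative might activate ERK, and heat retrieval could add background staining. But the blank and limonene flies go through all of those steps too. If the procedure were lighting up these two glomeruli, it should do so about equally often in every group. Instead, you have nine out of ten against one or two out of ten, scored blind and at the same anatomical positions. Nine against two gives a two-sided Fisher's exact p of roughly 0.005. Background could explain the occasional positive control, but not the excess with octenol. The limonene group also argues against a general response to any odour, at least at these doses.

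I'd therefore read this as octenol-evoked activity in two specific glomeruli, most likely through the palps. Next, I'd backfill the maxillary nerve and combine that with pERK staining to see whether palp afferents end in those same glomeruli, and cover or remove the palps before exposure, which should reduce labelling to the blank level. Those experiments would establish the route for what you can already reasonably call a pair of octenol-responsive glomeruli.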